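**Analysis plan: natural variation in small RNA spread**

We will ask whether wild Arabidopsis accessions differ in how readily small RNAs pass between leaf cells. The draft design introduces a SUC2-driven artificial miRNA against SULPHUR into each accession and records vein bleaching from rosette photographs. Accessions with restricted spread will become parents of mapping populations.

**Reporter.** We will replace SUC2 with the epidermal ATML1 promoter. In Col-0, *pmr5* and *pmr6* lose roughly half to two-thirds of dye movement across the leaf, yet their vein halos remain clear, though reduced. With ATML1, their blades partly regreen. Because this is established only for those Col-0 mutants, ATML1 is our starting choice for other accessions, to be checked with dye.

**Primary outcome.** Using independent single-locus lines, we will calculate chlorotic area divided by rosette area, blind to accession. Partly greener blades relative to a Col-0 reporter will define candidates.

**Exclusions.** Low miRNA abundance alone will not exclude a line, since it can accompany a real movement defect. We will first compare its mesophyll/epidermis miRNA ratio with the reference line's, including hemizygous reference plants as a low-dose control.

**Validation.** We will examine AGO1 loading and measure carboxyfluorescein passage from the upper to the lower surface of matched leaves.

**Decision rule.** Accessions with reproducibly greener blades, lower ratios and normal loading will advance to crossing.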